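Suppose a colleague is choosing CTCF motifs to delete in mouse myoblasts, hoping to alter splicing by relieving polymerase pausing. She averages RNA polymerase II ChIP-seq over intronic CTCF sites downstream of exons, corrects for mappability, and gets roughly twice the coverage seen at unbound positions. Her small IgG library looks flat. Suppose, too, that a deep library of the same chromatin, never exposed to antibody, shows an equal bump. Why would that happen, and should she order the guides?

Her attempt reads coverage as polymerase, but a ChIP samples whatever its starting chromatin contains. In mouse and human cells, this class of site is already over-represented in that input, and averaged polymerase reads rise two- to threefold as a result. Why the input rises isn't established, although accessible chromatin may fragment more readily.

Her checks could not rule this out. The unbound positions lack the excess, mappability correction leaves it in place, and a sparse IgG library can look flat despite it.

She should plot ChIP and input separately at both sets of positions, then compare non-duplicate ChIP reads per non-duplicate input read. Equal bumps cancel, which means no detectable enrichment beyond input, though binding at a few loci remains possible.

For any candidate with a high ratio, she should first see whether its input dips. She then needs independent evidence, such as a sense-strand GRO-seq peak, because input cannot capture bias added during immunoprecipitation. She should hold the order until particular sites have that support.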